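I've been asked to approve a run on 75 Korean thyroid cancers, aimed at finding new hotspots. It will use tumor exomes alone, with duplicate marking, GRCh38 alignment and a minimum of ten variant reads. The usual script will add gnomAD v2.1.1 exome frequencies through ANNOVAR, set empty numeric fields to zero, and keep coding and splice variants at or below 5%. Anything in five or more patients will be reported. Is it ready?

One step turns "no information" into a measurement. Once that happens in any dataset, items that the source overlooked become indistinguishable from items that it searched for and didn't find. A generous threshold can't help, because zero passes them all.

Here the overlooked items include alleles carried by most of the population. They are probably missing through some combination of liftover, coverage, indel calling and quality filtering. Our script would label them as vanishingly rare, they would easily reach five patients, and we'd announce polymorphisms as thyroid cancer hotspots.

I won't approve it yet. The release makes a large difference even for common coding variants, and I should allow for roughly a quarter more removals with v4.0 exomes, although that estimate has a narrow basis. I'll stop the zero filling, normalize the variants, and load current ancestry-matched frequencies. Exceeding 5% in gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Korean panel will be enough for removal. Running both releases on the same calls will give our own gain, and I'll inspect the quality flags and allele numbers behind the new removals. Each remaining hotspot will then be checked in a second Korean panel, and reported as possibly germline if most of its carriers have allele fractions between 40% and 60%.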